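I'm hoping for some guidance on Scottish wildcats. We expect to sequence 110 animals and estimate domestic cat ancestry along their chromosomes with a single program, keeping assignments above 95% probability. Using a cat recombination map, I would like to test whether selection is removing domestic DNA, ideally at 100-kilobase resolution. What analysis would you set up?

Inferred ancestry maps partly reflect their software. For Neanderthal DNA in Europeans, programs agree well above several megabases but weakly at tens to hundreds of kilobases. If cats are similar, your 100-kilobase signal could be an artifact, and their dependable scale needs its own measurement. Run a second program on the same animals, using both mean probabilities and thresholded assignments. Separate scales with Haar wavelets, then correlate the maps with each other and with recombination at each. Proceed where results match. If they diverge at 100 kilobases, first try limiting your claims to scales that agree.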